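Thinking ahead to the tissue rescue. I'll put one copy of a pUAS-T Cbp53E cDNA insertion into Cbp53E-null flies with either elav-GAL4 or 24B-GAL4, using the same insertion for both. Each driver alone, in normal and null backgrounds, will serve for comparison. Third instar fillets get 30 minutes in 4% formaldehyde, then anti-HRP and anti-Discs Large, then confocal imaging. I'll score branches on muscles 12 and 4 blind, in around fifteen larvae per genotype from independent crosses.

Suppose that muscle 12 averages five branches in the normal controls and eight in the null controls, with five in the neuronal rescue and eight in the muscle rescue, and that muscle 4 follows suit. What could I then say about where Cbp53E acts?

I'm picturing a motor neuron in a null larva. It reaches its muscle in the embryo, then spends days expanding its terminal without Cbp53E and ends up with extra branches. With elav-GAL4, it has the protein throughout that growth. With 24B-GAL4, its muscle gets the protein instead. Dissection and fixation take minutes, too little time to plausibly add or remove three branches in just one genotype, so I'm scoring its developmental history.

Could the neuron be rescued by leaky UAS expression, regardless of driver? Leak would have to supply enough protein to take eight branches to five. But the muscle rescue larvae carry one copy of the same insertion and still have eight, so leak alone is insufficient. The driver-only nulls likewise show that elav-GAL4 itself doesn't correct the defect.

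I also wonder what the muscle actually receives. It might get an unsuitable amount of protein, but 24B-GAL4 is a well-established muscle driver active through this period. That possibility slightly limits the negative result and leaves the positive one intact.

I would conclude that neuronal expression of Cbp53E is sufficient to restore normal branching at muscles 12 and 4, whereas muscle expression with this driver is not. That supports a neuronal, most likely presynaptic, site of action. Because elav-GAL4 is pan-neuronal, I couldn't yet say that it acts within the motor neuron itself, which would take a motor neuron-specific rescue or knockdown.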